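Sonication is meant to clear loose nanoparticles from laser-textured platinum-iridium electrodes. On deep textures it also breaks away fine features that store charge, so the electrode underperforms while appearing undamaged. The general difficulty is that a treatment removes whatever yields to it, whether or not the experimenter wanted that part kept.

**Exercise**

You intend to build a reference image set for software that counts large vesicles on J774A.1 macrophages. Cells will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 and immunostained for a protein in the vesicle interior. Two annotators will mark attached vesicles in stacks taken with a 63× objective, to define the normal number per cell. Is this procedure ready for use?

**Solution**

The features of interest project from a robust body and must pass through a step designed to remove material, so they may yield long before that body shows harm. The cell matches the electrode, its vesicles the fine texture, and detergent the sonication. Both annotators could agree perfectly on a "normal" number that is much too low.

Electrodes can be cleaned by another method, but the remedy here is a far smaller dose. Fixed vesicles can lift off in 0.01% SDS plus 0.004% Triton, so use only 0.0015% SDS plus 0.0006% Triton in PBS. After 8 minutes at room temperature, wash once without shaking, and finish in detergent-free solutions. Perhaps half will survive staining. Measure that fraction from transmitted-light counts before and after, and describe the annotations as retained vesicles, a lower limit on the original number.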